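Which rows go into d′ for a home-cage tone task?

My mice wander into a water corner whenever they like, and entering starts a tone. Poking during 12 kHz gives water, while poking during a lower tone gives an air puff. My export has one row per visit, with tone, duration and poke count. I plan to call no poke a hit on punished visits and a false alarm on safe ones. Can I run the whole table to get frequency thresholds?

Check the durations first. Mice often dash in and out, probably without wanting water. Calling that withholding adds false alarms, shrinks d′ and pushes thresholds up.

Make a histogram of safe visits, separating those with and without pokes. If very short pokeless visits form a distinct peak, set a cutoff covering it, with almost no pokes below, before computing d′. Remove all shorter rows regardless of tone or response, and keep the longer pokeless ones.

Publish thresholds with and without those rows. Some dashes really are escapes from the punished tone, so the filtered answer isn't ground truth.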